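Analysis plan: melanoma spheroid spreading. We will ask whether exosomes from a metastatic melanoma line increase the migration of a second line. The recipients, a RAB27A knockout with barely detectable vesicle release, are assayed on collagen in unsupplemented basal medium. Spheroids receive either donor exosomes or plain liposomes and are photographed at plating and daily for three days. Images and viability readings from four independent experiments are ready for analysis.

We will compare the two treatments directly. Added exosomes can seem inactive when recipients already get ample stimulation from their own vesicles and from growth factors, which calls for lowering secretion with GW4869 and testing rescue. These recipients release almost no vesicles and have no supplements, so that extra step is unnecessary.

Each spheroid's day-three area will be divided by its starting area. Within each experiment, we will subtract the liposome mean from the exosome mean, then report the average of the four differences with its 95% confidence interval. Conclusions will apply to this recipient line.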